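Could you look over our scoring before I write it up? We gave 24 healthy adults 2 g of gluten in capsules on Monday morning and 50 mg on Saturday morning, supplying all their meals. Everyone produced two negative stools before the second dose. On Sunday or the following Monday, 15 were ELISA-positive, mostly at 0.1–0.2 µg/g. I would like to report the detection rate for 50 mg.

Score all 15 as "indeterminate, possible carryover". Their timing fits Saturday's capsule, but they also came only six or seven days after the 2 g. That much gluten can resurface beyond a week, following several negative days, at just these concentrations. Your two negatives therefore cannot establish clearance.

Report 15/24 with indeterminates counted as detected and 0/24 with them counted as undetected, and state that this design cannot isolate 50 mg. Then repeat with 50 mg first, after a gluten-free lead-in ending in negative stools. Two weeks is a cautious lead-in, though untested.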